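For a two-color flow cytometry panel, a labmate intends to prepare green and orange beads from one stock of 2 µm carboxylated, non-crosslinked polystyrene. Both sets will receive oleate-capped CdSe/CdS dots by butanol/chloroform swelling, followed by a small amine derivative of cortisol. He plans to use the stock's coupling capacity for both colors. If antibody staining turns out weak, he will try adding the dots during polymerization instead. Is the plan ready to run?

The main change needed is to measure each color after loading. Swelling deposits these dots at the surface and leaves only around a third of the original small-amine capacity, so the stock's figure would be about threefold too generous. Conductometric titration cannot supply the correction, since it finds more acid on loaded beads even as they couple less.

He should use N-APPA, which couples through its amine and can then be cleaved to give a soluble chromophore.

1. Set aside 5 mg of each finished color, and activate with an excess of EDC/sulfo-NHS for 1 hour at pH 5 in MES.
2. Exchange into phosphate at pH 8, add 0.2 µmol of N-APPA and rotate overnight.
3. Rinse out all uncoupled reporter, then expose the beads to 4 mM TCEP for 45 minutes, noting the volume.
4. Centrifuge, and measure 2-thiopyridone in the clear liquid at 343 nm.
5. Divide absorbance by 8,000 M⁻¹cm⁻¹ and the path length, multiply by the volume, and divide by bead mass. A supposed reading of 0.40 from 1 mL in a 1 cm cuvette would mean 50 nmol, or 10 nmol/mg.
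6. Make sure a higher reporter dose gives the same answer, since this one has a ceiling of 40 nmol/mg.

His fallback is premature. Beads given fewer dots during polymerization lose only about a third, but it remains open whether the route or the smaller dose is responsible. Before altering either, he should compare untreated beads, loaded beads and beads swollen without dots. Toluidine blue is sufficient for this. He should apply 3.2 mM dye for 20 minutes at pH 8, wash, extract with 1% SDS for 30 minutes, read at 632 nm (ε = 50,000 M⁻¹cm⁻¹) and normalize to recovered dry mass. A drop after swelling alone implicates the process, and any further drop implicates the dots.

For now, he should keep the swelling route and set each cortisol reaction from that color's measured capacity.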